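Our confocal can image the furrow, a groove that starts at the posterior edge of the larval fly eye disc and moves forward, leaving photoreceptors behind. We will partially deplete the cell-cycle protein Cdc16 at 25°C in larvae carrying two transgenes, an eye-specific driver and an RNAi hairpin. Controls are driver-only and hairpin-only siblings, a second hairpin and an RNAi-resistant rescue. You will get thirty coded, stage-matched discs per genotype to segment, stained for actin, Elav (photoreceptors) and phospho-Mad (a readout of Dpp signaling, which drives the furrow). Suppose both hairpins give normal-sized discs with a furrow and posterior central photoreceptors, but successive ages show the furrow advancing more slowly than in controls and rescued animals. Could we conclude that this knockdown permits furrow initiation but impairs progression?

Our images will give us furrow position, Elav-positive rows and phospho-Mad in fixed discs, so speed is something we infer by comparing animals of different ages. At a single age, a furrow close to the posterior edge could have started late or travelled slowly. The age series separates these possibilities. A late start at normal speed leaves a constant gap behind controls, whereas slower travel makes the gap widen, and that is the result we are supposing.

Since Cdc16 is part of the anaphase-promoting complex, we might worry that the furrow simply runs short of tissue, or that the larvae develop slowly overall. But a serious growth failure would give small discs, and ours would be normal in size. Stage matching and an eye-restricted knockdown also make a general delay unlikely. Nor are the reagents a plausible explanation. Two hairpins are unlikely to share an off-target effect, the siblings cover each transgene alone, and the resistant rescue ties the slowing to Cdc16.

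The more delicate word is initiation, because we never watch it happen. Still, an actin-marked groove with photoreceptors behind it, which then moves forward, must have initiated. It could have done so because enough Cdc16 remained, or because depletion deepened only afterwards. That would undermine a claim that initiation does not need Cdc16, or that progression is inherently more sensitive to its loss. Our claim is only that initiation occurs under this particular knockdown, which holds either way. Phospho-Mad may help explain the slowing, but the conclusion does not depend on whether it changes.

So yes, with those results we could conclude with good confidence that this knockdown permits furrow initiation but impairs progression. The wording matches what the experiment can show, and we should go ahead as planned.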